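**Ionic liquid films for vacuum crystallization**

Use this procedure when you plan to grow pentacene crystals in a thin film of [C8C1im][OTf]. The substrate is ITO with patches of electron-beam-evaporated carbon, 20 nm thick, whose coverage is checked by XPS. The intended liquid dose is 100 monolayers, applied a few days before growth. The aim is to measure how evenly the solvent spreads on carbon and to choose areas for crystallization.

1. **Treat the initial XPS as a check of the dry coating only.** Carbon that hides the ITO signal can still open or detach after dosing. With 100 monolayers of this liquid, carbon detaches at the coating's edge, and droplets lie on the formerly coated area. This has been seen by SEM but never put into numbers, and why it happens is still an open question.

2. **Prepare two controls with the dosed sample.** Deposit the same dose on bare ITO to show how the support looks under liquid. Handle a second coated piece identically without liquid to reveal damage from preparation alone.

3. **Wait as long as you would before growth.** You need to know the coating's condition when the film will be used.

4. **Inspect patch edges, gaps and pinholes by high-magnification SEM.** Use the highest dose you intend to run. Look for bare ITO texture and small droplets inside gaps. Search the interior too, remembering that SEM cannot show carbon beneath liquid.

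5. **Confirm suspect openings.** Measure AFM step heights or look for stronger indium XPS signal after dosing, because appearance is not chemical identification. Liquid can screen indium, so an unchanged signal is inconclusive.

6. **Exclude edges and damaged regions.** Droplet shapes there cannot be attributed to carbon alone. The original mask outline is a poor guide once carbon has detached. Away from edges, this liquid spreads completely at 100 monolayers, and it is reasonable to regard the surface as carbon.

7. **Match doses across samples.** The amount of liquid changes droplet formation even on a sound coating.

8. **Decide from the patch interiors.** If both coated pieces have openings, correct the coating or handling. If only the dosed piece does, reduce the dose and repeat the imaging. If neither does, grow crystals in the interiors at that dose.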